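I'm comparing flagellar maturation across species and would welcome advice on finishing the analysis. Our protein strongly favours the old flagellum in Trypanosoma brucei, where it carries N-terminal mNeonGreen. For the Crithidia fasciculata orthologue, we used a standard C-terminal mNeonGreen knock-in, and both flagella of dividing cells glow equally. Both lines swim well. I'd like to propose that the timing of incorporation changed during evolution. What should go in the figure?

A figure made now could credit evolution with a difference caused by your constructs. You changed the tagged terminus along with the species. In T. brucei, C-terminal tagging can by itself flatten old-flagellum enrichment, even though the fusion still reaches the axoneme. It replaces the 3′ UTR, which often regulates expression, and may disturb interactions that hold incorporation back. Healthy swimming excludes neither effect.

Your priority is an N-terminal mNeonGreen line in Crithidia that keeps the gene's own 3′ UTR. Add the C-terminal T. brucei line to complete the set. Give each line a panel showing the new-to-old ratio of background-subtracted fluorescence per micrometre against new flagellum length.

If the N-terminal Crithidia fusion favours the old flagellum, your apparent species difference may be a tagging effect. If both Crithidia fusions sit near one, a biological difference becomes more credible. Wherever the termini disagree, let antibody staining of wild-type cells decide, because N-terminal tags can interfere too. The artefact has only qualitative support from one complex, so test for it before assuming it.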